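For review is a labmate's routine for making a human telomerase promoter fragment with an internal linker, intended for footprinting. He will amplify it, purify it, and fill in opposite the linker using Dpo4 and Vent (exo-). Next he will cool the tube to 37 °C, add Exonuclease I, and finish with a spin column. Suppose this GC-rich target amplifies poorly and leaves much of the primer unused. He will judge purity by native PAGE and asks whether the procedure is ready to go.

It needs one change. Digesting directly in that bypass mixture, with unused primers and dNTPs present, can yield primer dimers. The evidence is informal bench experience, but it is enough to alter the procedure. He cannot assume that the nuclease will destroy the primers before the thermophilic polymerases act, and it will not degrade dimers once they are duplex. His final column comes too late to stop them forming.

He should add a silica cleanup directly after the fill-in to remove polymerases and dNTPs, then digest the recovered DNA in a compatible magnesium-containing buffer.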